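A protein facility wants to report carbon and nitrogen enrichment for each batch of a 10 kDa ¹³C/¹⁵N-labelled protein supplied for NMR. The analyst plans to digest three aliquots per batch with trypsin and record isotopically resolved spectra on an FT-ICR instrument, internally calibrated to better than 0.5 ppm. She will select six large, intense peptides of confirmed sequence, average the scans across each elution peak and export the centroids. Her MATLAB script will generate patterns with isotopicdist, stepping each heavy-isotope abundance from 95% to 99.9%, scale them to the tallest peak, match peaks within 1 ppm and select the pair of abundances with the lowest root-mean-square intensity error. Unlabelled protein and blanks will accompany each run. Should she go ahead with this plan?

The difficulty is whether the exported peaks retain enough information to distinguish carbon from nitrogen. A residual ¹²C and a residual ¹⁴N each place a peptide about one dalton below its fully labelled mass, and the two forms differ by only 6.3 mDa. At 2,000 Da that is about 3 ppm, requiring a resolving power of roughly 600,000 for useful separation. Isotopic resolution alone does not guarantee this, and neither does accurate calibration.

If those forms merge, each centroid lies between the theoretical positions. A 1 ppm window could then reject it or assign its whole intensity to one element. The remedy is to compare each merged peak with a simulated centroid, whose position reflects both elements. That puts great weight on the calculation. Is the software accurate to 1 ppm this far from natural abundance? Neither instrument calibration nor unlabelled protein tests that. Reasoning gets no further than the question, but limited testing of isotopicdist near full enrichment suggests that peptide masses can be off by over 5 ppm, possibly because its defaults suit natural abundance. Her script could therefore miss the true peaks and still return a best pair.

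She should generate the patterns with a direct centroid calculator such as emass, keeping the 1 ppm window. First she should confirm, for one peptide at her working enrichment, that the simulated mean mass matches the sum of abundance-weighted atomic masses well within 1 ppm. The acquisition can then proceed as planned. She should report two enrichments only where the fit has a compact minimum, since a valley would show that they still trade off.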